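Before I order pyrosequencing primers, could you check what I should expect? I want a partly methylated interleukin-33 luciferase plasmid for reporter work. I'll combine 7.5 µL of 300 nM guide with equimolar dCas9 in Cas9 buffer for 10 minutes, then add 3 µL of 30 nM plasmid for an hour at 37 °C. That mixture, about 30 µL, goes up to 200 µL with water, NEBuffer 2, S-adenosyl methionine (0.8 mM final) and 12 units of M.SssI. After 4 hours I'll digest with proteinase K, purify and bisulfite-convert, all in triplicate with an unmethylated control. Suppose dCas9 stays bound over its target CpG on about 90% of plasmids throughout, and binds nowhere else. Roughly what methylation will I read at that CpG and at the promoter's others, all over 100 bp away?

The reading depends on both the methylation reaction and faithful bisulfite conversion. The mixture contains 2.25 pmol of dCas9–guide and 0.09 pmol of plasmid, roughly 0.3 µg for a 5 kb construct. M.SssI activity is defined on naked DNA, with one unit protecting about 1 µg in an hour. Twelve units for four hours, with ample S-adenosyl methionine, is therefore a large excess.

Could the added protein, RNA or buffer inhibit the enzyme generally? Activity would have to fall by well over tenfold to leave much accessible DNA unmethylated. The binding mixture is diluted nearly sevenfold, the complex ends up at only about 11 nM, and the carried-over salt and magnesium are modest beside those in NEBuffer 2, which M.SssI tolerates. Such inhibition is unlikely. The dCas9 footprint covers only a few tens of bases, so CpGs over 100 bp away remain accessible.

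Bisulfite conversion was developed for linear genomic DNA and relies on the strands staying apart. Proteinase K removes the bound dCas9, but the strands of a closed circular plasmid remain interlinked and can reanneal, leaving unconverted cytosines that read as methylated. A 5% conversion failure would lift a true 10% to about 15%, while erasing the contrast would take gross failure. Hot bisulfite treatment nicks DNA, which limits this effect, and the unmethylated control would reveal it directly. Linearising the analytical aliquot outside the amplicon is a cheap precaution.

The expected reading is roughly 10% methylation at the target CpG, perhaps a few points higher from conversion background, and roughly 90–100% at the other promoter CpGs. The target signal comes from the tenth of plasmids left unprotected, which become essentially fully methylated. The unmethylated control should read near zero, and the primers can be ordered on that basis.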